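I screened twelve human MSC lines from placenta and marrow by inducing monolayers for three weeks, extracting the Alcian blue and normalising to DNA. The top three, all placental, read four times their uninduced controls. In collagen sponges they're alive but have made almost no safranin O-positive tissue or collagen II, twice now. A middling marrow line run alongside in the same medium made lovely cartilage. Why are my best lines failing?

Your screen probably picked the wrong lines. Poor cartilage formers can stain strongly with the blue inside the cells rather than in deposited matrix. Extraction pools the two, and neither DNA normalisation nor uninduced controls separate them. Alcian blue also binds sulphated proteoglycans generally, and hyaluronan too at pH 2.5, and fold change flatters lines with low controls. The marrow result largely clears your medium and sponges.

Placental lines may not stain this way, so check any unextracted wells at 20× in brightfield and phase contrast, counting only blue between and beyond cells.

- Most likely, these lines are weakly chondrogenic, as placental MSCs often are. Rescreen all twelve as triplicate pellets of 200,000 to 250,000 cells for 21 days with 10 ng/mL TGF-β3. Rank on safranin O, collagen II and absolute GAG/DNA by DMMB, with your successful marrow line as the benchmark.
- They may need more than TGF-β. Give the three placental lines an extra arm with 100 ng/mL BMP-2 or BMP-6.
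- They may condense poorly in sponges. If your existing sections show sparser cells than the marrow constructs, try two to three times the seeding density.

That one pellet run separates these possibilities. Good standard pellets point to seeding or the scaffold, rescue by BMP gives you a medium to use, and failure in both means it's time to move to marrow.

Match passage numbers, and save some spent medium for DMMB to see whether GAG is being made but lost. Meanwhile, bank early vials of that middling marrow line, since it's your best proven one.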